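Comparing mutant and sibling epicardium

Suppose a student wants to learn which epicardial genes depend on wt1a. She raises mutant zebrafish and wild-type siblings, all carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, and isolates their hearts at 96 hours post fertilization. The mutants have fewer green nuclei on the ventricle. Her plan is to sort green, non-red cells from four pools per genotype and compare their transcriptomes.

Her plan risks discarding the cells she most needs. Part of the ventricular epicardium carries weak mCherry signal, so a non-red sample probably leans toward the outflow tract, a region that wt1a loss apparently spares. General epicardial markers would give no warning, because both regions express them.

She should first find out where the two-color cells sit. This means taking sensitive confocal sections through intact 96-hour hearts of each genotype and scoring green cells for red signal, region by region, one plane at a time. If those cells belong to the epicardium, she should collect live, EGFP-positive singlets with the dimly red ones included, using nonfluorescent and single-reporter hearts to place the boundaries. Agreement with the imaging counts, and low sarcomeric RNA relative to sorted cardiomyocytes, argue against doublets.

She should also record each pool's double-positive fraction and match ventricular coverage where possible, since a changed regional mixture can resemble altered gene regulation. Matched mutants may be milder, so their phenotype needs confirming.

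Support for this effect is limited to one reporter combination and age, which makes her own images the deciding evidence.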